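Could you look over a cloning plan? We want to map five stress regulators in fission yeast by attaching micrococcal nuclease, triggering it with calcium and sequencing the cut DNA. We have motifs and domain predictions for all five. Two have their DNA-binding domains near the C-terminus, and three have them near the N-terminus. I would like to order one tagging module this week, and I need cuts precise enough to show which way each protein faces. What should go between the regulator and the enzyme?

The usual choice is a minimal linker to keep cuts close, but trimming to about eight residues may sharpen nothing and can eliminate cutting, probably when the tagged end lies far from DNA. I would do this instead.

1. Order about 33 mostly hydrophilic residues, comprising eight from the vector, then 3×FLAG and a few joining residues. Keep the epitope between regulator and nuclease, since it provides most of the length.
2. Seek direction by tagging the end held nearest DNA. Your three N-terminal binders may need an N-terminal version of the module.
3. Stop digestion about 30 seconds after adding calcium, and confirm enrichment at known sites. Peaks that appear late with poor motifs need independent validation.
4. Normalize for depth, subtract a free nuclear nuclease control, and align strong motifs (p < 0.001) by strand. Cutting on one flank indicates orientation. Cutting on both leaves the question open, so try the other terminus.

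This default rests on limited budding yeast evidence, so pilot one regulator before building the rest.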